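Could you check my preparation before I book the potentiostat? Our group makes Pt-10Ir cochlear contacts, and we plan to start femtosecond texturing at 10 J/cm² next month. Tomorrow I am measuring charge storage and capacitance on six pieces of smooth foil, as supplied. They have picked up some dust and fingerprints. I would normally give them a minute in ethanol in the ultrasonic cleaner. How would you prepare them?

Sonicate them in ethanol as you normally would, then rinse with deionized water and handle them with clean tweezers. Repeat with fresh solvent if any smears remain, and run your measurements.

The bath causes trouble when a laser has already raised delicate pillars on the alloy. It can then chip off several micrometers of texture and reduce charge storage and capacitance while everything still looks intact. Your six pieces are smooth foil, with no such features to lose, so tomorrow's measurements need no special cleaning method.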